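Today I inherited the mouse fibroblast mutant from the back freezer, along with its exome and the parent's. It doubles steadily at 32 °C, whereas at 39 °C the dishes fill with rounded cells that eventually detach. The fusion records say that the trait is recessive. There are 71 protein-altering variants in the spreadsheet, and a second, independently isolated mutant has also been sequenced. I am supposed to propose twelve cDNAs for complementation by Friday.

My first impulse is to pick destabilizing substitutions in essential genes and delete the stop codons, since a dead gene is dead at both temperatures. But that assumes the cell needs the same genes at both. If something becomes necessary only at 39 °C, a null would behave exactly like this line. So the truncations stay. Nor can I penalize a gene for being dispensable at 37 °C, because those last two degrees could create the need.

I need another way to cut the list, and the cells can supply it. I'll stain DNA, tubulin and actin after a day at 32 or 39 °C. Rounding could mean mitotic arrest or just dying. If I see abnormal spindles, I'll rank spindle genes highest and include neighbors such as kinetochore, centrosome and cytokinesis genes. If I see nothing specific, annotation gets less say.

From the spreadsheet I'll take everything homozygous or hemizygous and absent from the parent: missense, in-frame indel, nonsense, frameshift and canonical splice variants, anywhere along the gene.

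The best matches to the staining go in first, under either explanation. I'll divide whatever remains of the twelve between conserved missense changes in essential genes and truncating or damaging changes in any gene. Plenty of classical mutants really are heat-labile, and the evidence for nulls is too slim to give me odds.

A gene hit in the second mutant too moves up, even if that line looks somewhat different. Having a paralog won't disqualify a candidate, and neither will normal abundance, localization or assay activity of a missense protein.

For confirmation, I want growth and shape restored at 39 °C by wild-type cDNA but not mutant cDNA. I'll blot cells grown at 32 °C for the protein. Finally, I'll make knockouts in the parent, cloning at 32 °C so that I don't lose them, and compare 32, 37 and 39 °C. If they are heat-sensitive and adding the gene back fixes them, I'll know that heat creates the requirement.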